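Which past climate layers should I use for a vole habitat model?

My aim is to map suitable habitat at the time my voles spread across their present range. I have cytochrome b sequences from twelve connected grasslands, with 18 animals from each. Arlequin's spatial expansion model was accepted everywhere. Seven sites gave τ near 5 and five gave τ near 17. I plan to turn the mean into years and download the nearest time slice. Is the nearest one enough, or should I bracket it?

Hold off on the download, because that mean may point to a time when nothing happened. Two groups of τ suggest two nonzero peaks in the mismatch distribution. The model tends to settle on the locally dominant peak, and its fit test often fails to object.

Overlay observed and fitted curves for every grassland, then plot all the animals together. See whether humps near 5 and 17 also occur together within sites, as structure alone can put humps in a pooled plot.

Then simulate single and successive expansions, 1,000 times each, with 18 samples per site. SPLATCHE may need modifying so that about 50 founders from a filled grid start a second, empty one. Ask which history covers your curves with its 95% envelope and reproduces the split among sites in individual runs.

For each supported peak, years = mode × generation time/(2 × per-site rate per generation × sequence length). Choose layers separately for each event, spanning plausible rates. The evidence for this two-event reading is thin, so map haplotype clusters for contact zones and seek nuclear confirmation.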